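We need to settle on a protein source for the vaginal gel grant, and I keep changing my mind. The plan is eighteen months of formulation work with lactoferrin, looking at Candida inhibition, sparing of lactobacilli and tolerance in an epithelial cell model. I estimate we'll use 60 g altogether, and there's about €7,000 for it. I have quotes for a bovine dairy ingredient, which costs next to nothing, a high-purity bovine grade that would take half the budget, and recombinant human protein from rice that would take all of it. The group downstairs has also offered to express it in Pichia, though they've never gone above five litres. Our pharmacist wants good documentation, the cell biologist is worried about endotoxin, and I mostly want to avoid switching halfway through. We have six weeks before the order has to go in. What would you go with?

I'd go bovine, provisionally the dairy ingredient, and let a Candida assay decide before buying about 75 g from one lot to allow for repeats. Highly pure, largely intact lactoferrin can be around tenfold weaker against yeasts than fragment-rich dairy powder, even with its iron stripped. The fragments are probably responsible, but that isn't settled, and grade alone won't tell you which lots contain them.

Request samples of both now, with certificates covering purity, iron saturation, endotoxin, bioburden and BSE/TSE status. Spend four weeks comparing Candida inhibition at about pH 4.5, where the ranking may differ from standard medium, sparing of Lactobacillus crispatus and epithelial tolerance at your top dose. Look for iron saturation below about 20%, and run SDS-PAGE at 2 and 100 µg per lane, since overloading reveals minor fragments. Agree an endotoxin limit with your cell biologist beforehand, and include spike recovery, because lactoferrin binds LPS and can distort the assay. Then order the exact lot you tested and store it dry in portions at minus 20 °C.

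If the dairy ingredient passes with paperwork your pharmacist accepts, it's also the cheaper route to scale-up. The high-purity grade is a good fallback if it proves active enough, with dependable supply and roughly €2,600 left for testing. Either keeps you with bovine protein, like most published vaginal lactoferrin work.

The rice protein only wins if the human sequence is essential to the grant, as it leaves no contingency. I'd keep Pichia for a small comparison, since relying on five litre runs for 60 g is the likeliest way to end up switching halfway.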